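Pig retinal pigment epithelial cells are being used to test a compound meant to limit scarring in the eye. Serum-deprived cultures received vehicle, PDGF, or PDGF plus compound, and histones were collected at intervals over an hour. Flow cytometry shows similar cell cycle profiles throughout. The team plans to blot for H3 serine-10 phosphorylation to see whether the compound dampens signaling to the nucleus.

Begin with the kinase's substrate. Some H3 tails carry dimethylated lysine 9, and phosphorylating them yields H3K9me2S10ph. Thus:

Total gain = gain on K9me2 tails + gain on other tails.

Many conventional S10ph antibodies cannot see the first term. Yet that term accounts for the detectable EGF response in serum-starved human fibroblasts. If pig cells behave similarly, stimulated and inhibited samples could look identical even with an effective compound.

It follows that you need two probes. Make anti-H3K9me2S10ph the main one, after showing that it binds only its target among unmodified, K9me2, S10ph and dual-mark peptides spotted at 0.5 and 1 µg. Run conventional S10ph alongside it, with BSA blocking and separately established linear ranges.

Dividing each band by total H3 cancels loading. Dividing that ratio by its vehicle mean cancels antibody sensitivity and gives fold change. Keep the two marks' results apart.

Evidence on which term dominates is limited and mixed between labs, so examine both with PDGF alone before judging the compound.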